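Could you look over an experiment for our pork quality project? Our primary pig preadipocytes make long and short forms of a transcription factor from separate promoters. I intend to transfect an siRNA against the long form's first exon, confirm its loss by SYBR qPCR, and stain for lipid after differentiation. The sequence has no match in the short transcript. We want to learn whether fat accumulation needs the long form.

Plan for the short form to move too. Even with its own promoter and no matching sequence, an isoform often rises with one siRNA and falls with another, generally less than the target changes. The evidence comes from few cell types, so pilot this in your pig cells.

Use four long-form siRNAs individually, alongside two independently transfected non-targeting controls, an all-isoform pool and a short-form knockdown. Most importantly, amplify the long form, the short form and a common exon from every sample.

Use 2^(−ΔΔCt) to obtain the long level T and the short level S, then report them with T/S. The common exon should approximate fT + (1 − f)S, with f being the long form's starting share. Accept shifts that exceed control noise and recur over three independent transfections.

An siRNA remains useful if T is clearly below both 1 and S. Similar falls mean you have silenced the whole gene. Credit the long form most confidently if staining changes regardless of the short form's direction and differs from staining after short-form knockdown.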